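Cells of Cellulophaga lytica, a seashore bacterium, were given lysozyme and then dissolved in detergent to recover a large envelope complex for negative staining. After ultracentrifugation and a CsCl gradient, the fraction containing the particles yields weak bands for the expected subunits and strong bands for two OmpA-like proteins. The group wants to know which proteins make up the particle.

**1. What would a quick reading get wrong?**

It would count the OmpA-like proteins as subunits. Leftover peptidoglycan may hold them in separate particles that copurify.

**2. What should the group do?**

Lyse with detergent first. Resuspend the high-speed pellet in detergent buffer with 0.5 mg/mL lysozyme and 5 mM EDTA, incubate for 15 minutes at 37 °C, and pellet again. Digesting the exposed wall should release those proteins into the supernatant.

**3. Is that explanation proven?**

No, it is inferred, so compare both orders on a split sample.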